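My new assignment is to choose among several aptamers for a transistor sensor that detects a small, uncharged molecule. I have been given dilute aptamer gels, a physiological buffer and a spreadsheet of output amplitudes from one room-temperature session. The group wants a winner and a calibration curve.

These signals evidently arise when binding refolds the DNA and changes its capacitance, so even neutral targets can register in dilute, salty gels. Temperature appears to change that refolding, and a response can disappear or invert while binding continues. One session could therefore mislead me. I will titrate every candidate at 21, 25 and 35 °C plus our operating temperature, subtract each temperature's own blank, and keep the signs. My winner must stay strong with one polarity across our working range. Evidence for reversal is narrow, so I will measure before assuming it.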